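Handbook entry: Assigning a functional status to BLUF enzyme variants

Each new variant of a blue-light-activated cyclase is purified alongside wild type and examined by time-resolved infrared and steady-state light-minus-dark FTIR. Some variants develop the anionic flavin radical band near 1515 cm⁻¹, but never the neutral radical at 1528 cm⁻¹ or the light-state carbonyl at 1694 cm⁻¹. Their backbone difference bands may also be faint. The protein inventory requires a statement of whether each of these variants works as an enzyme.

Enter "activity not determined" until you have measured turnover. A variant with these spectra can have nearly wild-type catalytic efficiency.

1. **Record visible absorption in darkness and during sustained blue light.** Pulsed experiments report yield per excitation, but a lamp accumulates the signaling state. In a two-state model, the lit fraction is f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, absorption cross-section σ, photon flux I and lit-state lifetime τ. A lifetime of seconds can turn an undetectable yield into substantial occupancy. A flavin red shift of even a few nanometers is therefore a useful clue.

2. **Assay every variant under continuous light.** This step decides the status, so do it whatever the spectra show. Couple pyrophosphate release to NADH oxidation and follow absorbance at 340 nm.

3. **Compare absolute dark rates with wild type.** Difference FTIR scales with f(light) − f(dark), so protein that is already in a lit-like conformation cancels out. Faint bands thus cannot confirm inactivity. A raised dark rate suggests such a population, which would also lower the fold activation.

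4. **Vary ATP and fit v = kcat[E][S]/(KM + [S]).** Here [E] is the enzyme concentration and [S] is the ATP concentration. Enter kcat, KM and kcat/KM, because a lower KM can conceal slower turnover in the ratio.

5. **Repeat with quenched reactions.** Add the coupling reagents after illumination, to check that the light has not distorted the readout.

While assays are pending, add this comment: "No light state was seen in transient spectra, and FTIR changes were small. Low-yield activation and dark pre-activation remain possible."

The evidence for this precaution is narrow. We do not know how often the spectra mislead, and both explanations remain unquantified proposals. Do not substitute a tyrosine pKa cutoff for the assay, since fluorination also alters reduction potential and BLUF proteins differ in the acidity they tolerate.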